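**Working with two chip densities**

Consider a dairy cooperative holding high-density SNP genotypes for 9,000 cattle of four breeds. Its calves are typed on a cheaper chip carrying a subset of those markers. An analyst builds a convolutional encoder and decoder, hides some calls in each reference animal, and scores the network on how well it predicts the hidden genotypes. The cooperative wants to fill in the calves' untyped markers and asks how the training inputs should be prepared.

The right corruption depends on what the loss rewards. Masking alone is a weak choice when an encoder learns population structure by matching two views of one individual. There, the untouched calls may let it recognize the individual without learning much about ancestry, and unflagged one-allele changes should be the main augmentation.

The cooperative's network is scored on recovering hidden calls. It never matches views, and inferring absent genotypes from accurate neighbors is exactly the job it will do for the calves. Ordinary masking is therefore appropriate. Heavy allele changes would damage the local linkage patterns on which imputation depends.

Set aside validation animals from every breed. In the remainder, hide the markers absent from the cheaper chip, along with a few others to represent failed calls. Encode each input as 0, 1, 2 or missing, and minimize cross-entropy at hidden positions whose true genotype is known. Finally, reduce the validation animals to the cheaper panel and calculate the squared correlation between imputed and observed dosages, separately by breed and allele frequency.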